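A hasty reader labels a gene an indirect target when two chromatin immunoprecipitation maps show no regulator bound to it. Both maps, though, require crosslinking and antibody capture. Near transcription starts, where other proteins possibly interfere, they tend to lose the same real sites.

The same haste declares a long proline-arginine repeat protein absent from mouse brain after two antibodies fail to stain it. Denatured extracts reveal it, and its shape in tissue possibly hides it from both. Each pair of negatives amounts to little more than one observation.

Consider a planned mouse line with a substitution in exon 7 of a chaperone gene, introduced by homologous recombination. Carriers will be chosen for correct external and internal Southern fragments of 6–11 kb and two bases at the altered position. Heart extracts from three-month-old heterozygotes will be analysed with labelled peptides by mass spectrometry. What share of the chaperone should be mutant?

The tempting answer, one half, leans on tests that all see only a few kilobases, and a common limitation makes their errors coincide. Short range is to these tests what antibody access is to the stains. Targeting can produce a much longer tandem duplication, preserving a normal copy whose signal merges with that of the other chromosome. Only one gene copy in three would then be mutant, and a low protein share might be blamed on instability.

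Since the fragments and mixed bases do not prove replacement, count copies before predicting. Digital PCR against wild-type DNA should give two, at 1:1, for a clean heterozygote, and three, at 2:1 in favour of normal, for this duplication. Protein need not follow those ratios, so expect half only if the count is two and both alleles yield equally abundant protein.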